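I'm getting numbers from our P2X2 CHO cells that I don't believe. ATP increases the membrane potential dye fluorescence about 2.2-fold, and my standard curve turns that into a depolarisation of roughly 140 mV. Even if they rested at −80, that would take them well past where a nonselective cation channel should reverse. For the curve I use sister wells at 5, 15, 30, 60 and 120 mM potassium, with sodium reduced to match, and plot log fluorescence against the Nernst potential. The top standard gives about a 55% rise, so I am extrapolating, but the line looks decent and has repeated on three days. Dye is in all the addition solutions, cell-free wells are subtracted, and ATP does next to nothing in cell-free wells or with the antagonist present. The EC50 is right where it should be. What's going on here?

Your standard curve is almost certainly overstating the voltage. Nernst assumes a membrane dominated by potassium, but CHO cells have little potassium conductance and commonly rest around −20 to −40 mV. You're assigning about 80 mV to a step that probably moves them far less, and extrapolation compounds the error. The line can still look straight and repeat well.

The giveaway is the slope of ln(F/F₀) against ln[K⁺]. Yours is about 0.14, whereas blue FLIPR dye gives roughly 0.6 to 0.7 when potassium dominates. If that's your dye, 2.2-fold suggests nearer 30 mV, though only as a rough guide, since plate readers and temperature can alter the sensitivity.

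Weak potassium conductance also explains how ATP can beat your top standard. Chloride and other leak conductances can hold the cells negative in 120 mM potassium, while open P2X2 channels pull them close to zero. Your controls and EC50 suggest the response itself is real.

For the next run, I'd try these:

- Add gramicidin, at around 1 to 5 µM in normal sodium buffer, to bring the cells near 0 mV. If it roughly matches maximal ATP, the standards were the problem.
- Recalibrate with gramicidin, replacing sodium with NMDG in steps. Calculate voltage from external sodium plus potassium against an assumed internal total of about 140 to 150 mM, and read promptly, before the ions redistribute.
- Add ATP after gramicidin. A substantial further rise suggests a component unrelated to voltage, such as a change in cell shape or dye uptake.

For firm millivolts, patch a few cells at rest, in high potassium and in ATP. Otherwise, report ΔF/F₀ or percentage of maximal ATP.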